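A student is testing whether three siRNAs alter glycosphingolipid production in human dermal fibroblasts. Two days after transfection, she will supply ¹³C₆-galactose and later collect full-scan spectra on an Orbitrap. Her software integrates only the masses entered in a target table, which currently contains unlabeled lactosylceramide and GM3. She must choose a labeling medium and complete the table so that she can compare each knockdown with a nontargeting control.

**Most people would first cut glucose to favor the tracer. Should she?**

No. Reducing or removing it reportedly weakens labeling considerably, perhaps by limiting synthesis. She should give unstarved cells 2.5 mM tracer in 25 mM glucose.

**Which labeled masses belong in the table?**

She should sum +6.02 and +12.04 for singly charged ions. Epimerization labels the glucose residue too, so M+12 dominates.

**How can she verify the medium choice?**

Because evidence is limited, she can compare labeled amount and fraction after 24 hours in 0, 5 and 25 mM glucose at constant tracer.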